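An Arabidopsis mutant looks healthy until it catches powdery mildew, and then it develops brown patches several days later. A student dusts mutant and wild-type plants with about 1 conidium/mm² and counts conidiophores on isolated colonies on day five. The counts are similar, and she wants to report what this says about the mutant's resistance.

**Can she conclude that resistance is unchanged?**

No. Sparse inoculation can delay and weaken necrosis. Mildew needs living tissue, so counting before cells die can miss resistance.

**What should she do next?**

She should inoculate both genotypes at about 100 conidia/mm², stain with trypan blue on day seven, and count conidiophores per mm² in random fields, including dead ones. These are starting settings, so she should check that lesions appear well before harvest.

**Why keep a sparse set?**

It tests early growth. Normal early growth with reduced late sporulation suggests late-acting resistance.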